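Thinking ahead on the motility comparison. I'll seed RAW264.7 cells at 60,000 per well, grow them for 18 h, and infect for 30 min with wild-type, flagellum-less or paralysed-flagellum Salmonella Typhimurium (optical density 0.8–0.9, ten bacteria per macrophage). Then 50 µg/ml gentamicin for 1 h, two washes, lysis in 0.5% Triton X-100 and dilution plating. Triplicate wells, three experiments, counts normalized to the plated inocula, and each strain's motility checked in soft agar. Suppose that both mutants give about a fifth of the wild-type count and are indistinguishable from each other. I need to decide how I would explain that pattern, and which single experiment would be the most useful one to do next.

I first ask what the two mutants share. One lacks flagella and the other has flagella that cannot turn, so equal deficits point to lost rotation. Simply having a filament to stick with or be recognized by apparently gives little benefit.

Gentamicin protection is classically an epithelial invasion assay, and it relies on host cells staying intact and internalized bacteria surviving until lysis. Macrophages could violate either condition. Late-log Salmonella can kill them, letting gentamicin in, and macrophages can kill bacteria. To explain my result, though, those losses would have to hit both mutants five times harder than the wild type within about 90 minutes. That seems unlikely. Toxicity should, if anything, cost the more heavily infecting wild type more and narrow the gap.

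The assay also counts the combined outcome of reaching a cell and entering it, and I have no step that equalizes arrival. Swimming bacteria cover roughly 20 µm per second and can explore millimetres of medium in 30 minutes. Non-swimmers diffuse and settle only tens to perhaps a couple of hundred micrometres in that time. That difference is easily enough for a fivefold effect, without any defect in entry itself.

I would therefore explain the pattern as motility increasing uptake, most likely by increasing encounters with macrophages. The most useful next experiment is to repeat the assay with all three strains, with and without centrifuging the bacteria onto the monolayer, at roughly 500 g for five to ten minutes, keeping total contact time matched. I expect the spin to bring both mutants much closer to the spun wild type. If a substantial gap remains, that would suggest rotation also helps after arrival, in attachment or entry.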